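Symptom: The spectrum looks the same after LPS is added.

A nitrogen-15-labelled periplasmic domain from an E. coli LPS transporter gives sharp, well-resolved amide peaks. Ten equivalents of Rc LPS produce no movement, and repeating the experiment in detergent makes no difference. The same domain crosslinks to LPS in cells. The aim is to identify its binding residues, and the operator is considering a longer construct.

Likely cause: Rough LPS may be too poorly dispersed to occupy the site, and detergent does not always help. In fast exchange, the shift equals Δδmax × [L]/(Kd + [L]). Only free, accessible ligand counts towards [L], however many equivalents were pipetted.

Remedy: Change the ligand before redesigning the protein.

1. Obtain smooth LPS cleared of protein, nucleic acid and capsule. It carries lipid A together with an O-antigen that improves dispersal.
2. Add 0.1 mg/mL to fresh protein in matched buffer, omitting detergent.
3. Divide peak heights by their starting values after every addition. While they hold, work up to roughly 0.8 mg/mL, going towards 2 mg/mL if necessary.
4. Map combined shifts, √(ΔδH² + (0.14ΔδN)²), greater than twice their standard deviation. Clustered changes of a few hundredths of a ppm can be meaningful without saturation.

Cautions: An entire domain may fade at 0.2–0.5 mg/mL, probably on slowly tumbling micelles. This identifies only the domain, and lower doses may not recover shifts. Evidence for the remedy is narrow, and commercial serotypes may behave differently, so pilot each batch.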